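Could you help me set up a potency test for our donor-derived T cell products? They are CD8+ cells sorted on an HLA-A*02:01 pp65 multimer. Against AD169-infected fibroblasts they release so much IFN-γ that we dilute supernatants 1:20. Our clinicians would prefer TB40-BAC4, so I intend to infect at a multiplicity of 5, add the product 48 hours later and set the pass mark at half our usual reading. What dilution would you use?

Run those supernatants undiluted, and hold off on the pass mark, because a good product could read at background. AD169 delivers unusually abundant pp65, which is probably presented before evasion takes hold. TB40-BAC4 lacks US2, US3 and US6, but with less pp65, its US11 appears sufficient to hide this epitope by 48 hours. IFN-γ pretreatment may not rescue it.

1. Prepare uninfected, peptide-loaded, AD169-infected and TB40-BAC4-infected targets from one line carrying HLA-A*02:01 and HLA-C*07:02. Dilute only the positive controls.
2. Test the infected targets with an HLA-C*07:02-restricted IE-1 clone, since that allotype largely resists US11.
3. Calculate (infected − uninfected) / (peptide-loaded − uninfected). A value near zero, with working peptide and HLA-C controls, points to poor presentation and should not fail the product.
4. Pilot earlier addition, including continuous co-culture from infection, where clinical-like strains can elicit pp65 responses.

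The mechanism is inferred and laboratories report mixed results, so vary timing, dose and effectors separately with one virus stock before fixing a specification.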